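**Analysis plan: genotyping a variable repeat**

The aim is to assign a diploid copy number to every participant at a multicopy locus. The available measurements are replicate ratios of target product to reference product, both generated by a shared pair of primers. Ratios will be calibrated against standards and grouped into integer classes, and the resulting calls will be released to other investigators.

Replicate agreement will be treated as evidence of precision only. A variant beneath a primer can conceal an entire copy, placing a sample neatly in the class below its true one. Calls will be considered confirmed only when about three assays with non-overlapping primer sites and different reference loci agree. This requirement also covers perfectly clustered samples. Results that are one lower in a single assay will be investigated before any averaging. Unconfirmed calls will be released unchanged as assay-specific estimates, in the form "3 detected, 4 not excluded".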